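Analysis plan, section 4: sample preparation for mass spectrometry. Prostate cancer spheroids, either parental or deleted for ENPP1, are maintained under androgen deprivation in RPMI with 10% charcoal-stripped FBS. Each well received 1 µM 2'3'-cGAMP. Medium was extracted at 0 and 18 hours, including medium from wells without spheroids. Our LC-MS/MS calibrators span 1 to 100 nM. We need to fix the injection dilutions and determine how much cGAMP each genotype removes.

We will prepare the 18-hour knockout and spheroid-free extracts on the expectation that they still represent nearly 1 µM cGAMP. Ordinary FBS would consume the nucleotide through soluble ENPP1, but charcoal-stripped FBS can lack this activity despite keeping most of its protein. Preparing these extracts for trace detection would put them up to tenfold above the highest calibrator.

Total dilution, including extraction, will equal the expected concentration divided by a mid-range target of 20 nM. Baseline, knockout and spheroid-free samples will therefore all be injected at 1:50. Parental samples will be injected at both 1:50 and 1:5, since those cells may supply active ENPP1.

For each condition, recovery R will be the 18-hour concentration divided by baseline. Removal by cells will be reported as 1 − R(spheroids)/R(spheroid-free). High knockout recovery will be accepted as the anticipated outcome.

Because the supporting observation concerns a single commercial serum, the spheroid-free extracts will run first. Poor recovery there will prompt a review of our serum lot and of the remaining dilutions.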